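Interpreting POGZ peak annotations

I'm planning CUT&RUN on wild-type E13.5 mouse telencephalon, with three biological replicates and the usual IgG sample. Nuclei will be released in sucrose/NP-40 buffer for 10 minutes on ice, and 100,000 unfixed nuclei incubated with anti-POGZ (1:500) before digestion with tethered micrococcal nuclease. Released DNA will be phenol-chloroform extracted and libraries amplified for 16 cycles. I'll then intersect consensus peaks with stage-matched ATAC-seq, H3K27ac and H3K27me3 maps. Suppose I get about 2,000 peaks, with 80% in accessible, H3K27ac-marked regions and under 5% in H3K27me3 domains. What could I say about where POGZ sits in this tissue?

If this map proved wrong despite concordant replicates and a clean IgG, the first suspect would be preferential cutting of open chromatin. However, the IgG sample receives the same nuclease and exposes the same accessible DNA, so it largely measures that bias, provided its library is not too sparse. General accessibility would also tend to produce weak signal tracking ATAC strength across tens of thousands of sites. About 2,000 peaks well above IgG, with many equally accessible sites empty, would be hard to explain that way.

What IgG cannot see is anti-POGZ recognising another chromatin protein. To reverse the conclusion, that protein would have to supply most of the peaks. This is possible, but nothing described points to it, and a restricted set of regulatory sites is reasonable for a zinc-finger chromatin regulator. Pogz-null tissue or a second antibody would provide the direct check, most usefully before building on individual loci.

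The other blind spot is recovery. POGZ binds HP1, and fragments from compact, repetitive chromatin may be released or mapped poorly. This could hide an additional pool, but would not undermine the sites detected. HP1-associated heterochromatin is also chiefly marked by H3K9me3, so low H3K27me3 overlap says little about it.

The straightforward reading is therefore the likeliest: in E13.5 telencephalon, detectable POGZ sites lie predominantly in accessible, H3K27ac-marked regions, consistent with active promoters and enhancers, and rarely in Polycomb domains. The 80% figure represents strong enrichment, since such regions cover only a few percent of the genome. The statement applies to mappable sites averaged across the tissue's cell types, and does not establish whether POGZ activates or represses the associated genes.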